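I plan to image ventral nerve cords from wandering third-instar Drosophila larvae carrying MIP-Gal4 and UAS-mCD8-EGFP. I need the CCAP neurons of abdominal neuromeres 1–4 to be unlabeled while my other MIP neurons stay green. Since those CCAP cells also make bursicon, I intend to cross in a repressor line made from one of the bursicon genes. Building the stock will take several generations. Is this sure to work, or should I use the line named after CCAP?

Yes, you can expect it to work, because this is the very driver, stage and set of cells for which it is established. In wandering third-instar larvae, Burs-Gal80 and Pburs-Gal80 each suppress MIP-Gal4-driven EGFP in the CCAP neurons of abdominal neuromeres 1–4. CCAP-Gal80, despite its name, leaves some EGFP in them, so changing to it would put the unwanted cells back in your images. The reason for the difference is unsettled, but your choice doesn't depend on it.

Here is how to set it up and confirm that your finished stock behaves as it should.

1. Combine MIP-Gal4 and UAS-mCD8-EGFP with either Burs-Gal80 or Pburs-Gal80. One of the two is enough.
2. Raise larvae with the same driver and reporter but no Gal80 alongside them. These show you where the cells sit and how they look when labeled.
3. Dissect both groups as wandering third instars, co-stain with anti-EGFP and anti-MIP, and image them with the same settings.
4. Inspect each of the four neuromeres. The spared neurons should be MIP-positive and EGFP-negative. The MIP stain matters because it shows that a dark cell is really there.
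5. Confirm that the MIP neurons you want to study still carry EGFP.

This assurance doesn't extend to the CCAP/MIP neurons of abdominal neuromeres 8–9, which lack bursicon. If you later need those excluded and they remain labeled, the first thing to try is adding CCAP-Gal80 alongside the bursicon line, although that pairing is unproven. Likewise, if you move to pupae or another driver, begin with the same bursicon line and repeat the staining, since its advantage over CCAP-Gal80 isn't established there.

For the larvae you describe, keep your plan and build the stock with Burs-Gal80 or Pburs-Gal80.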